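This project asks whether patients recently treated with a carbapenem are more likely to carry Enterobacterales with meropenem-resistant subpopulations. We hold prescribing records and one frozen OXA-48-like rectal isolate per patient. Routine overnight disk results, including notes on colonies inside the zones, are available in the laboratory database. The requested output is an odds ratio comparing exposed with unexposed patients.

We will remeasure the outcome before estimating the odds ratio, because overnight records can misclassify slowly emerging colonies as absent. Clear database entries will be coded undetermined.

Isolates will be replated with meropenem and meropenem–avibactam disks, read at 18–20 hours and reincubated to 40 hours. Same-species colonies in the meropenem zone at either time count as positive, and negatives require a clear final zone. Combination zones and a susceptible control, held equally long, will check for drug decay. Runs with control-zone growth will be repeated. Because validation is limited, population analysis profiling will check a subset.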